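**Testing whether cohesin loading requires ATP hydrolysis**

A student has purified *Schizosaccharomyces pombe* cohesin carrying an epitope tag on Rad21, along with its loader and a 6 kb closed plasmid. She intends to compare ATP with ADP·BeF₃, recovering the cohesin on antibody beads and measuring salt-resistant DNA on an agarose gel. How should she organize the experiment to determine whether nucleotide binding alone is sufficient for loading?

Most people would wash the beads in cold high salt and compare the bands. This makes hydrolysis appear unnecessary, because ADP·BeF₃ supports a gripping intermediate that already encircles the plasmid and survives those washes. A linear DNA control is unlikely to expose it, since the intermediate also comes off linear DNA in salt. The decisive addition is a warm incubation.

1. Prepare ATP, ADP·BeF₃ and nucleotide-free reactions, and wash them in cold 500 mM NaCl buffer.
2. Extract DNA from a third of each immediately.
3. Keep another third in high salt at 32°C for 60 minutes. The wash buffer is a reasonable first choice.
4. Keep the remainder in identical buffer on ice for that hour, then compare bead-bound DNA across all portions.

ATP-loaded cohesin withstands the warm hour, while the intermediate is lost. Should the ATP band fade too, check for harsh conditions, loss of cohesin from the beads or incomplete loading. Judge the need for hydrolysis from the warmed samples, in a run where the ATP band holds.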